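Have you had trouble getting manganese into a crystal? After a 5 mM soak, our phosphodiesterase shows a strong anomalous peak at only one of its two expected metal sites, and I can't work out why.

One strong site and one weak or empty site is common in two-metal enzymes. My best bet is that the second site binds too weakly to fill at 5 mM under your crystallization conditions. I would consider these causes in order.

1. There is too little free manganese. Citrate, phosphate, malonate and EDTA all sequester it, and low pH weakens binding by protonating the ligands. Try 20 and 50 mM MnCl2 for 30 minutes and for several hours, near pH 7 if the crystals allow, with competing components replaced. Include the same manganese concentration in the cryoprotectant, because a weak site can empty in seconds. Use fresh solution, since manganese oxidizes at alkaline pH, and discard anything brown.

2. Another metal already occupies the site. Zinc or iron can stay bound throughout purification, and magnesium or calcium in the mother liquor can compete. In class I cyclic nucleotide phosphodiesterases, the zinc is held much more tightly than the second metal. Wash out competing salts, or, for a tightly bound ion, chelate and reconstitute the protein before crystallization.

3. The site needs substrate. The phosphate often supplies a ligand to both metals, so add product or a nonhydrolyzable analogue with the manganese.

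The quickest check uses your existing data. Omit both metals and inspect the ordinary difference map alongside the anomalous map at about 3 sigma. A small anomalous peak suggests partial occupancy. Clear density with ligands near 2.1 Å but no anomalous signal suggests another metal, whereas weak density and displaced side chains suggest an empty site.

Bear in mind that the strong peak may not be manganese, since zinc and iron both give more anomalous signal near 1 Å. Datasets on either side of the manganese edge, at about 1.88 and 1.92 Å, will settle it, because a manganese peak largely disappears at the longer wavelength.

If stronger soaks fail, cocrystallize with 5 to 10 mM manganese and product, as the lattice may prevent the site from forming.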